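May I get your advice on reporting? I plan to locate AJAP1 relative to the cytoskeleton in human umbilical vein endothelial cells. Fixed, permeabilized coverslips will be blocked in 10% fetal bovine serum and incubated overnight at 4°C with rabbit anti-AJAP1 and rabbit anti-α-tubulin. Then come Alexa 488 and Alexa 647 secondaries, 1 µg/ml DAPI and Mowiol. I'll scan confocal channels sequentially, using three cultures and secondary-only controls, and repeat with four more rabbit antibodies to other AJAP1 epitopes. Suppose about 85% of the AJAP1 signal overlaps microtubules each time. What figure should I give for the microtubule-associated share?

The overlap means something only if each fluorescence channel reports one protein. Here both primaries are rabbit antibodies, applied together, so both secondaries must be anti-rabbit. Each will bind both primaries, and Alexa 488 and Alexa 647 will each label tubulin as well as AJAP1. This is a large effect: tubulin is abundant and forms bright filaments, so it will probably dominate the supposed AJAP1 channel. An overlap of 85% could arise even if no AJAP1 were on microtubules.

The planned checks would not reveal this. Sequential scanning limits spectral bleed-through, but here both dyes are physically on the same structures. Secondary-only controls will look clean because there is no rabbit IgG to bind. The four additional rabbit antibodies simply reproduce the same artifact.

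A separate possibility is that an AJAP1 antibody cross-reacts with a cytoskeletal protein. That is plausible for one antibody, but five against different epitopes are unlikely to share the same off-target binding. It is a minor concern beside the shared host species, which is sufficient to explain their agreement.

No microtubule-associated share should be reported from this design, and the 85% cannot be corrected into one. The staining should be repeated with mouse or rat anti-α-tubulin and cross-adsorbed, species-specific secondaries, or with directly conjugated primaries and no anti-rabbit secondary. Coverslips given each primary alone plus both secondaries will confirm channel separation; with the present reagents, anti-tubulin alone should light up microtubules in both channels. AJAP1 knockdown can confirm the remaining signal's identity. The share can then be given as a thresholded Manders coefficient alongside a shifted-image estimate of chance overlap, since microtubules cover much of the cytoplasm at confocal resolution.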